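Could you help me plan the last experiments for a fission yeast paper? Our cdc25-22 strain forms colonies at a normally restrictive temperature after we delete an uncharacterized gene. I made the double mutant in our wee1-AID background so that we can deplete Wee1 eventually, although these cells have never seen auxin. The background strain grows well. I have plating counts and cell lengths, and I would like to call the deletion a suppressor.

Hold that claim until you have tested wee1-AID as an allele in its own right. Wee1 opposes Cdc25, so having less of it could explain your colonies. Degrons sometimes reduce abundance around tenfold with no induction, though the size for your fusion is unknown. Good growth of the parent says little about what such a loss does in cdc25-22.

1. Cross out the tag from the double mutant, and recover cdc25-22 wee1-AID without the deletion. These are your most informative strains.
2. Measure tagged and untagged Wee1 without auxin, at matched cell cycle stages, with an antibody against Wee1.
3. Plate independent cultures of wild type, each single mutant and the double, all with and without the tag.
4. Calculate double-mutant survival minus cdc25-22 survival separately for each background.

If the untagged double is rescued, your claim stands. If cdc25-22 wee1-AID already grows, the tag suppresses, and if only the tagged double grows, describe a combined effect. Should Wee1 be low, restore its normal level. A rescue caused by dosage should then disappear.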